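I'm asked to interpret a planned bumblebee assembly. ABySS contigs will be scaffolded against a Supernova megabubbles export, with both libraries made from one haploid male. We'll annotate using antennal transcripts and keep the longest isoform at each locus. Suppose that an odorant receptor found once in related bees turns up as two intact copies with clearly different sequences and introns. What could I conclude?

Alternative splicing won't explain the pair, because we keep one isoform per locus.

I pause at using one assembly to guide another, since alternative versions of a region in the guide can become separate loci in the product. In a diploid, megabubbles output contains both haplotypes, and can make clean contigs yield an apparent gene family expansion.

But that takes two haplotypes, and every read here comes from a male with one chromosome set. He has no second allele to be mistaken for another gene, so I needn't change the export or purge anything. I'd read the two distinct sequences as paralogues, and build the usual gene tree to place the duplication.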